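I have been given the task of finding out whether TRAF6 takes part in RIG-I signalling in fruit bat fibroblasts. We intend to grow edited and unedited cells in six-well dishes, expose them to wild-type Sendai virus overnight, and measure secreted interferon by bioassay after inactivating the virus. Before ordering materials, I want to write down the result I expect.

Everything here rests on how one agent elicits one response. When a protein supplies only part of a signal, some agents can elicit that response in full without it, so "involved" need not predict "lower".

My tentative forecast is equal titres, which could be misread as bats having dispensed with TRAF6. Mouse fibroblasts do use it, and still make strong, normal interferon without it when given wild-type Sendai. The viral C and V antagonists may be responsible, although that is unproven, and they might act differently in bat cells.

Since equal titres would decide nothing, my order needs to grow. I will request established C- or V-deficient strains to run beside wild type at one dose and time, along with Newcastle disease virus and in vitro-transcribed double-stranded RNA for transfection. I also need bat IL-6 and IκBα primers for NF-κB, and validated assays for both IRF7 and IRF3 activation. Last on the list is a TRAF6 construct, to test rescue under any stimulus that separates the lines.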